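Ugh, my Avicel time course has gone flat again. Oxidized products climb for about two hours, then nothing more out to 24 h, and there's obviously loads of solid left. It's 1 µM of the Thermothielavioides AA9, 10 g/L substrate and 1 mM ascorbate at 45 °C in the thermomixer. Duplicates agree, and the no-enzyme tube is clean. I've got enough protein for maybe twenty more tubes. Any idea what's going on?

My best bet is that the enzyme is being oxidatively inactivated, with ascorbate running out a close second. Both happen readily at 45 °C, especially with free copper around. Leftover solid means little, since only its surface is accessible.

Run four tubes in duplicate to three hours and sample them. Then add buffer, 1 mM fresh ascorbate, 1 µM enzyme or both, and measure again three hours later.

If ascorbate alone restarts it, top up every two hours. If it needs enzyme, alone or with ascorbate, desalt your stock and try 37 °C with 30 g/L Avicel and 0.25 mM ascorbate doses, since binding protects the enzyme. Gallic acid at 1 mM is a steadier alternative. If you're using phosphate, also try two tubes in MOPS or Bis-Tris at the same pH, since phosphate can hasten inactivation of some LPMOs, though it may not affect yours. If nothing restarts it, add fresh Avicel, as accessible sites may be exhausted.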